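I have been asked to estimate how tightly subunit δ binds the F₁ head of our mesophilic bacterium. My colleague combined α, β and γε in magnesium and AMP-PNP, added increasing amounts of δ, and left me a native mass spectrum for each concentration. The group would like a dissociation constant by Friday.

The heads were built in AMP-PNP, which could leave δ with nothing to bind. That analogue can give only α₂β₂γε, apparently because the third αβ pair tolerates little change at the nucleotide site, and δ seems to need a finished ring. I could mistake missing rings for weak affinity.

Reports differ among labs, so I must check our protein. Before fitting, I will reconstitute with ATP, ADP, ATPγS, AMP-PNP and no nucleotide, and seek M(γε) + 3M(αβ) at fixed settings. If ATP gives that mass and AMP-PNP does not, I will repeat the titration in ADP or ATPγS, whichever demonstrably completes the ring.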